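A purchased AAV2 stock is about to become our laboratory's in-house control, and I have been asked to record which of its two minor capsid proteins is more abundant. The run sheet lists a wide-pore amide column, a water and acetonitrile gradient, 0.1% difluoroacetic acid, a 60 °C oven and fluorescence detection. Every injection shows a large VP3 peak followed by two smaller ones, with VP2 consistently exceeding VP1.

The 60 °C oven puts that ranking in doubt. Heat weakens retention on amide columns, letting VP1 spill into VP2's integration window. Call the spilled area s. VP1 loses s and VP2 gains it, so the measured difference is A₁ − A₂ − 2s. Once s exceeds half of VP1's lead, VP2 wins in every injection, and the ratio can fall roughly twofold despite three visible peaks. Reduce s by rerunning near 25 °C, where the pair separates better. That setting is not widely validated, so inspect the valley before ranking them.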